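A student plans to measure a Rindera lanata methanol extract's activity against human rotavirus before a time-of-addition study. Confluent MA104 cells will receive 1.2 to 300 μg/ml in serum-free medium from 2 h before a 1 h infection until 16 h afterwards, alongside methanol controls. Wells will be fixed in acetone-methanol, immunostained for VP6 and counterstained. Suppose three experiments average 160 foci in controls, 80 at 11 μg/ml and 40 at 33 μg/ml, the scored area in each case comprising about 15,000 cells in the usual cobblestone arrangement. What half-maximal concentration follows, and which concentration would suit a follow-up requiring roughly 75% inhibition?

If these figures proved misleading despite normal methanol controls, the first suspect would be damage caused by the extract itself, leaving fewer cells to infect. Explaining the counts that way would require losing roughly half to three quarters of the monolayer. Every scored area instead holds about 15,000 normally arranged cells. Subtler metabolic effects remain possible, but nothing suggests toxicity sufficient to cut infection fourfold.

A second route to error would be crowded foci merging and compressing the control count. With 160 foci among 15,000 cells, roughly 1%, and little time for spread in 16 hours, that effect should be negligible.

The counts can therefore be read directly. Inhibition is 50% at 11 μg/ml and 75% at 33 μg/ml, consistent with a Hill slope of one, since 33/(33 + 11) equals 0.75. The half-maximal concentration is about 11 μg/ml, and about 33 μg/ml suits the follow-up. The full-duration treatment should be retained as its reference arm, because shorter exposure windows may inhibit less, depending on which stage the extract affects.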